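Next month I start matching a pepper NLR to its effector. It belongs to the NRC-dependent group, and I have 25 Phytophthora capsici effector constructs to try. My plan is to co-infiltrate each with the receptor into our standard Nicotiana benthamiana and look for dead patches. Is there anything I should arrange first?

Get nrc2/3/4 seed, and try the receptor alone in both genotypes. Foreign sensors can trigger N. benthamiana's own NRC helpers, making every patch look positive, sometimes even with a weaker promoter. How often is unknown, so check yours. If only wild type dies, test pepper NRCs in the knockout. Pick one that stays quiet with your receptor, which not all will, and that works with a known sensor and effector. Then screen in the knockout, putting receptor, that helper and one effector in each spot, beside a no-effector control.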